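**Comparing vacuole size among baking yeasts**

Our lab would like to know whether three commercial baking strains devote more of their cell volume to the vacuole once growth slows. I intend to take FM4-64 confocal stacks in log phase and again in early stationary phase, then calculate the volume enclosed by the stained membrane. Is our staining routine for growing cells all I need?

**Best answer**

FM4-64 shows whichever membranes it has reached so far, and reports put its arrival at the budding yeast vacuole substantially later in early stationary phase. If your routine leaves dye at the surface, you could measure a whole cell as a vacuole.

Use 2 µM for 5 min and wash, then chase growing cells for 0.5 h and older ones for 3 h. Doing everything in the older culture's cell-free spent medium is an option to avoid refeeding, provided you verify the timing there.

Strains can differ. Early stationary pep4Δ and atg15Δ mutants fall behind wild type in at least one background, which is a reason to test your baking strains. At 3 h, count clean rims versus surface or dotted staining beside an equally old wild type. If many cells lag, see whether 5 h helps, and adopt it only then, offsetting pulses to match imaging ages. For persistent failures, check viability and state their frequency.

Calculate volumes from the dye where nearly every cell labels cleanly, and use a validated independent marker for the remaining strains.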